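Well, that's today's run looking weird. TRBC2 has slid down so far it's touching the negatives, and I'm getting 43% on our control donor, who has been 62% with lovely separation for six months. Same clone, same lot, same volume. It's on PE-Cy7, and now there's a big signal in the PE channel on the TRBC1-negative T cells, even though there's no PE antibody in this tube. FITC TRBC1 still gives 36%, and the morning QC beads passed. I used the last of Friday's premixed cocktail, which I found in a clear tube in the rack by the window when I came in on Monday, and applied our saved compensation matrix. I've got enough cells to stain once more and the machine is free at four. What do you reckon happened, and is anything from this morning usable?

Your PE-Cy7 has almost certainly degraded in the light from the window. Damaged Cy7 no longer accepts energy efficiently from PE, so TRBC2-positive cells lose PE-Cy7 signal and glow in PE instead. The saved matrix was made for intact dye, and recompensating won't restore the lost separation.

At four, stain with a fresh cocktail from the stock vials and run a fresh single-stain control using that same TRBC2 vial. Before committing your last cells, check the stock on compensation beads. If its PE spillover is near the old value, go ahead and expect about 62% again. If it is much higher, use another vial or conjugate.

This morning's FITC TRBC1 result should be usable, provided the parent gates look normal, and 36% fits your donor's history. Discard the 43% and the TRBC2 intensities, and check any other tandems in that cocktail. If the restain fails, TRBC1-negative αβ T cells give a reasonable TRBC2 estimate in a healthy donor, about 64% here, as long as you label it as inferred. TRBC1 alone doesn't separate well in every lab or sample, so check for two clean peaks first.

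Check any other runs stained from that tube since Friday. In future, keep cocktails dark at 4°C and add tandems on the day.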